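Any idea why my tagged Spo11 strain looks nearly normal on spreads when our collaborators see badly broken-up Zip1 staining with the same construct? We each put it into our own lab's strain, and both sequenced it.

My best bet is strain background. Tagged Spo11 can be partly defective, and backgrounds differ in how well they tolerate fewer breaks, so you could both be right. These are the causes I'd consider, in order:

1. Background differences may change break levels or synapsis. Compare each tagged strain with its own untagged parent, and backcross into one background if they really differ.

2. Your temperatures may differ. Some tagged Spo11 strains are worse in the cold, so measure the actual culture temperatures and use the same medium.

3. You may be sampling different stages. Early samples look fragmented, while late harvests let slow synapsis catch up. Long ndt80Δ arrest can make a weak Spo11 look much healthier, probably because breaks keep forming. Compare time courses in NDT80 cells, scoring Red1-positive nuclei.

4. The diploids may differ despite correct sequences. An untagged copy would mask the defect, while tag over deletion would worsen it. Check both alleles by PCR.

5. Harsh spreading or weak staining can break up Zip1 tracks, in which case their untagged control will look patchy too.

The quickest test is to swap strains and spread both side by side with their untagged parents, scoring blind. If the defect follows the strain, it's genetic, and if it follows the lab, it's conditions or technique.

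If that's inconclusive, measure breaks at a hotspot by Southern blot in sae2Δ. Good spore viability alone can hide a substantial drop.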